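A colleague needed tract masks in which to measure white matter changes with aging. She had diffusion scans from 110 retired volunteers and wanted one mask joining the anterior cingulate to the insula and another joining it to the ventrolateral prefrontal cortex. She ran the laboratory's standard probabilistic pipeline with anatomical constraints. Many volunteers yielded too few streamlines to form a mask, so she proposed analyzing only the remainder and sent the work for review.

Before dropping anyone, she should divide each orientation amplitude in the frontal crossing region by its standard deviation across volunteers, and then track again. Her pathways run sideways through the forceps minor, cingulum and anterior thalamic radiation, whose much stronger front-to-back signal can capture streamlines. Dividing favors faint orientations that are consistent between people. Her proposed exclusions could select people by how easily they are tracked.

She should first confirm that front-to-back lobes do dominate where her streamlines go astray. She can then outline the region on her template. In the coronal plane through the cingulate sulcus's anterior tip, a horizontal line from the top of the orbitofrontal cortex to the cingulate surface forms the base of a square. Extending the square equally in front and behind makes a cube, of which she keeps only white matter.

Next, she must register positions and orientations across volunteers, omitting places that match poorly, especially near gray matter. She should evaluate all distributions on the same few hundred directions, obtain a standard deviation per voxel and direction, and carry these into each native space. Within the region, the new amplitude is the old amplitude divided by that deviation. A floor on tiny deviations and rescaling to each voxel's former total are reasonable, though unvalidated, protections. MRtrix will need the spherical harmonics refitted.

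Her tracking parameters must stay fixed. Probabilistic runs provide densities, while deterministic runs reveal the course better, since probabilistic streamlines often end prematurely beside the thin extreme capsule.

I would accept the masks if medial–lateral probability rises, the paths agree with macaque tracers, and gains center on her two targets, perhaps with some dorsolateral increase. Equal gains everywhere would point to flattening. The results should also survive changing the floor and splitting the cohort.

The approach has no human ground truth and is unproven in older brains, with multi-tissue deconvolution or at higher b-values. She should present her original results alongside the new ones.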